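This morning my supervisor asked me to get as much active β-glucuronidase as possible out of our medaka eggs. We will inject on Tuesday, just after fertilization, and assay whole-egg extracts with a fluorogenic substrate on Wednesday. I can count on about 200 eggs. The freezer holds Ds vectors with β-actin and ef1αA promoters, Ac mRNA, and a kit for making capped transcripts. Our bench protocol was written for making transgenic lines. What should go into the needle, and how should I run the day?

A protocol for making lines aims at the cytoplasm, because material left in the yolk reaches the embryo poorly. Wednesday's extract has no such requirement, as it will contain enzyme from anywhere in the egg.

My best choice is the ef1αA plasmid placed in the yolk, which should give around 3.5 times the activity of cytoplasmic delivery. Both halves of that choice matter. In the cell, either promoter or capped mRNA would serve about equally. In yolk, β-actin loses a little and mRNA gains little, despite being translated earlier. Strong ef1αA expression in the yolk syncytial layer might be the reason, though that is unproven.

First I will build the ef1αA Ds construct, adding a luciferase-EGFP tag provided the enzyme stays active with it. On Tuesday I will mix it at 10 ng/µL with Ac mRNA at 100 ng/µL. Dropping to 1 ng/µL plasmid would lower expression, and 20 ng/µL would cost eggs for no return. The Ac stays in because the effect of omitting it is unknown.

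Next I will settle the one-cell eggs into wells, without rotating them, and put 2–4 nL into each yolk. I should expect to lose about a third, against the usual sixth, so I will inject a quarter more per sample. Even with those losses, each injected egg should return roughly three times as much enzyme.

The eggs then spend one day at 28°C. Waiting longer lowers activity. On Wednesday I want to see yolk fluorescence in nearly all survivors. I will grind the positives whole, starting at 40 in 50 µL of buffer, spin, and assay the supernatant against extract from uninjected siblings.

Support for this ranking is limited to a single reporter and strain. Before making it routine, I will try the candidates at each site and judge them by glucuronidase activity, since the share of glowing eggs stays high regardless of yield.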